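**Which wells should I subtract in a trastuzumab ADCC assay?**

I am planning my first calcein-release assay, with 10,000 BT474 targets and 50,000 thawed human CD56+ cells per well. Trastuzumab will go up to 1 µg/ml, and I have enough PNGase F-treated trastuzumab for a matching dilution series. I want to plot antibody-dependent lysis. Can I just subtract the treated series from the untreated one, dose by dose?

Subtract wells containing effectors and targets with no antibody. For each donor, net lysis is percent lysis at a given dose minus percent lysis in those wells. Apply that to both series.

Deglycosylated trastuzumab can still make primary CD56+ cells kill BT474 targets. Around 1 µg/ml, lysis can reach roughly two fifths of the intact antibody's maximum, with natural killing included in both figures. Dose-by-dose subtraction would then pull down the top of your curve and understate trastuzumab's activity. A clean FcγRIIIa-binding or NK92 result does not rule this out.

This behavior is known from one preparation, so find out whether yours shares it. Run both series in about three donors, and add antibody-treated targets without effectors. If the treated lot gives effector-dependent lysis above baseline by more than replicate scatter, call it active and validate something else, such as F(ab')2 fragments. If its curve never levels off, quote top-dose lysis, since the EC50 will be unreliable.

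Keep it as your negative control only over doses where it sits at baseline in every donor while intact trastuzumab kills.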